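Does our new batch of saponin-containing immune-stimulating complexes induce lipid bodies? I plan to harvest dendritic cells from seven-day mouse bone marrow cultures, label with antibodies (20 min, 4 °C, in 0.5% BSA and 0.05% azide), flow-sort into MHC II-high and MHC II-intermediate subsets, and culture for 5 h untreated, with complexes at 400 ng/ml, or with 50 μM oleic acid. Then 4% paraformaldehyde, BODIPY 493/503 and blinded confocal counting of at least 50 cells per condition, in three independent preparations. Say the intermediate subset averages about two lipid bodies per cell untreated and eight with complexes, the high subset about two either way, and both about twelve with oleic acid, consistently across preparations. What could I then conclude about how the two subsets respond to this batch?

Let's start with what BODIPY counting relies on. It is most at home in fat-storing cells such as adipocytes, where neutral lipid sits in discrete droplets that survive aldehyde fixation. Our cells have fewer, smaller droplets, but the chemistry is the same, and two to twelve per cell is easily resolved by confocal microscopy. Oleic acid shows that both subsets can make droplets we can see.

The method also needs the treatment to leave those droplets intact, and saponin disrupts membranes. However, routine permeabilisation uses roughly 1 mg/ml, about 2,500 times our dose, and our saponin is already complexed with cholesterol. The particles themselves are only about 40 nm across and lack a neutral lipid core, so they are unlikely to pass for six extra bright droplets.

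Could harvesting and sorting induce lipid bodies? Our untreated cells have had the same cold labelling, brief azide exposure, sort and culture, and finish at about two. Handling alone therefore accounts for two at most, and cannot explain a rise to eight. To hide a response in the high subset, it would have to saturate or disable droplet formation, yet those cells reach twelve with oleic acid.

We can conclude that this batch induces lipid bodies in the MHC II-intermediate subset, about fourfold or six extra per cell, with no detectable induction in the MHC II-high subset at 400 ng/ml over 5 h. The high subset is fully able to make lipid bodies, so the difference lies in its response to the complexes, though we haven't distinguished uptake from downstream signalling. We should name the subsets by their markers, since the intermediate fraction of such cultures usually includes macrophage-like cells.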